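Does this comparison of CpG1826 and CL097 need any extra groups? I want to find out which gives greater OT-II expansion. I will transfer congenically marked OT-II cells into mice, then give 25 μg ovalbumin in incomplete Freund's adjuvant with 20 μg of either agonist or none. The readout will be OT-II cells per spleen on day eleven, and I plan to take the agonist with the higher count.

Your design is fine. Extra arms are called for when these agonists sit in dendritic cell and OT-II co-cultures, where they suppress proliferation and can make CpG look useless. There you would add L-NMMA and indomethacin, separately and combined.

You are measuring expansion in the animal, and your regimen separates the two agonists by day eleven without inhibitors. Systemic indomethacin or the nitric oxide synthase inhibitor aminoguanidine does not improve expansion with them anyway. Keep your three groups, compare against the no-agonist mice, and take the agonist with the higher splenic count for this regimen.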